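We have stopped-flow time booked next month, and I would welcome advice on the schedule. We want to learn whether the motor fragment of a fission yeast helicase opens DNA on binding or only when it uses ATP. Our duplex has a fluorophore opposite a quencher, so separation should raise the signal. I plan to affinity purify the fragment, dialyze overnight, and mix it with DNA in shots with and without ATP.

Leave time for a second dialysis and a retest before you interpret any signal in the ATP-free shots. In vitro, the thioredoxin-tagged RecA-like core of Wildcat Gp80 can unwind with no ATP added after a preparation like yours, but it depends on ATP once dialyzed further. Retained nucleotide is the suspected reason. Your fragment may or may not share this behavior, but a faster instrument cannot correct for the state of the sample.

Do a pilot now. If opening already requires ATP, keep your schedule. Otherwise, divide the stock, dialyzing one half against fresh buffer while the other stays equally cold. An A260/A280 decline from about 1 to about 0.6 offers a rough stopping point. Verify the protein by 12% SDS-PAGE.

Test both halves at the same concentration, with and without 4 mM ATP. Use gels as well as fluorescence, since cutting the DNA can also relieve quenching.

Should both remain active without ATP, extend the dialysis and check for nucleic acid, nucleases and passive melting. Should only the redialyzed half require ATP, load that into your syringes.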